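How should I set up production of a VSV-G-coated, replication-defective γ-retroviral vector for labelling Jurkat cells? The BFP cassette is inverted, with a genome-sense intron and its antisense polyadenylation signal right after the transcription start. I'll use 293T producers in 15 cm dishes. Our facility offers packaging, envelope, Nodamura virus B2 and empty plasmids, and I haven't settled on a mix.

Best answer: You could end up both blocking a harmful product and shielding the cells from it. How much a shield is worth depends on how much gets past the block. If little does, even a small drawback can outweigh it.

The product here is double-stranded RNA, the block is early termination in your intron, and the shield is B2. With an ecotropic envelope, using both can give less vector than the intron alone, possibly because B2 disturbs packaging. You may lose yield likewise, but that isn't established with VSV-G. This envelope lets spliced, intron-free progeny enter the producers, where they may start making double-stranded RNA again.

Begin with transfer, packaging and envelope plasmids and no B2. To settle the question, make at least three paired preparations with B2 or empty plasmid at half the transfer plasmid amount, and titer below 20% positive.

If yields stay low, examine the backbone for competing splice sites around the packaging signal. Next, in a separate comparison, try limiting re-entry with 20 nM bafilomycin A1 for three hours before the next-day medium change. That partly helps lentiviral preparations, but needs testing for yours.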